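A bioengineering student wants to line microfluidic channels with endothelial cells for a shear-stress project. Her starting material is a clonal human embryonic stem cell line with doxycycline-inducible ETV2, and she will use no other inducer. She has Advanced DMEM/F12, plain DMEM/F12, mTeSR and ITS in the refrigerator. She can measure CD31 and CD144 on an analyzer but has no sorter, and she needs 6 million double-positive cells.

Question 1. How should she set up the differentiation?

She should induce a nearly confluent culture in plain DMEM/F12 and leave out the ITS. First she plates about 2 million single cells per well of a Matrigel-coated six-well plate, in mTeSR with 10 µM Y-27632. After 24 hours she checks confluence, rinses, and adds plain DMEM/F12 containing 1 µg/mL doxycycline, with no serum or growth factors. She refreshes this on both following days and collects with Accutase at 72 hours. She should see cobblestones throughout and upwards of 95% CD31+CD144+ cells. Colony-like clumps or low purity should send her back to the bottle label and her starting confluence.

Question 2. Why would a richer medium not be the safer choice?

It would probably leave her with a mixture she cannot sort. With ETV2 as the sole driver, expect only around a third of cells to be double-positive in Advanced DMEM/F12-based medium, and around four in five in mTeSR. Both contain insulin, as do ITS and standard B-27, and insulin reduces purity. Other differences between the media must matter too, but they are not established. The price of plain medium is a falling cell count, which is why she starts densely.

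Question 3. How does she make sure she has enough cells?

Evidence across lines is limited, so she tries 1, 2 and 3 million per well in three independent runs before setting a pass mark. For each, she calculates yield as viable cells collected × double-positive fraction ÷ cells seeded. If her yield were 0.5, she would need to seed 12 million cells, or six wells at 2 million each. Alternatively, she can grow the converted cells for two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, then measure purity and yield afresh. She should test function in the expanded cells, since markers do not show that they are mature enough for her channels.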